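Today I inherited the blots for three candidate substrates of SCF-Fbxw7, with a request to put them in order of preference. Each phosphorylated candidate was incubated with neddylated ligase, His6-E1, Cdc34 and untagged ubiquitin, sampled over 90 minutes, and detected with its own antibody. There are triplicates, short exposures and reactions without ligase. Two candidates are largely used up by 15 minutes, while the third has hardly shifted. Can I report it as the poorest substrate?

I will rank the three by initial ligase-dependent conversion rate, using the data I have. From unsaturated exposures I measure the unmodified band, U, calculate 1 − U(t)/U(0), fit the early slope and subtract the slope without ligase. Ladder darkness would be a poor measure, since three different antibodies are involved.

Is there a reason to distrust the slow one? There would be if the ubiquitin carried a His6 tag, which can hold back one substrate while leaving another substrate of the same ligase alone. In that case, the two fast candidates could not vouch for the third, and I would need a repeat with untagged ubiquitin. But these reactions already used untagged ubiquitin. The His6 in the recipe belongs to the E1 and is not transferred to the substrate, so there is no ubiquitin comparison to run.

Provided the triplicates agree, I will report the third candidate as the slowest with this ligase and Cdc34 in vitro. Whether any of them is regulated this way in cells is a separate question.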